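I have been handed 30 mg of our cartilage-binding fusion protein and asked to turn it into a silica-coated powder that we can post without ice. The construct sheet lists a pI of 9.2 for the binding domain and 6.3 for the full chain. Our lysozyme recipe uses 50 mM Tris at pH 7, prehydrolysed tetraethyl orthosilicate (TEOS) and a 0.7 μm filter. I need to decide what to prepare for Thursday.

The number I should plan around is 6.3. In Tris, a near-neutral protein can give essentially no filterable powder, probably because it attracts anionic silica poorly. I cannot rely on the basic domain to rescue it. My first choice is therefore 50 mM glycine at pH 7.4, without Tris or additives, which can give nearly complete capture. It hardly buffers there, so I will watch the pH.

The evidence for glycine is narrow and pI is only a guide, so I will spend 3 mg checking. I need 1 mL reactions at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride as my fallback, plus protein-free blanks. Each gets prehydrolysed TEOS at 1:50. After an hour, I will spin at 14,500 × g, wash with water and assay the liquids.

Capture = 1 − (protein mass in supernatant and wash)/(input mass).

I will skip magnesium, since it can increase precipitate while leaving most protein uncaptured. Whichever condition captures most gets the batch, and I will assay that filtrate too.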